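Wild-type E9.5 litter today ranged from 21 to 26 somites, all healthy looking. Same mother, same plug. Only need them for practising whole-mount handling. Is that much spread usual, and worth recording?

Yes, that spread is normal. A somite pair forms roughly every two hours, so 21 to 26 represents about ten hours of development, which is common among E9.5 littermates. Jot down "E9.5, 21 to 26 somites" and go ahead with your practice. When you move on to experiments, match embryos by somite count.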